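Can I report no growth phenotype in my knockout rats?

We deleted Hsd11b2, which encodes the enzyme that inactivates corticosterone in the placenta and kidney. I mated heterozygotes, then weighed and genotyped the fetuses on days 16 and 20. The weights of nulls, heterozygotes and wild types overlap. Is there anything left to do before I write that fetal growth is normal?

Best answer: You still need fetuses from two wild-type parents. Every fetus you weighed had a heterozygous mother, and most had mutant neighbors. If that changes corticosterone exposure, even the wild types could be small, and comparing siblings would cancel the effect.

Set up fresh intercrosses alongside wild-type × wild-type matings for both days, using breeders from your colony matched for age and parity. Keep the two sets of wild types separate.

At each age, fit weight against cross, genotype, sex and litter size, with a random litter effect. Null minus wild-type sibling estimates the fetal genotype effect. Wild-type sibling minus wild type from wild-type parents estimates the shared effect. Add them for the total departure from normal. Dams are the replicates between crosses, so use your current between-litter variance to choose their number.

The evidence for hidden effects like this comes from Dio3 on one mouse background, so your rats may differ. If your two wild-type groups agree within a narrow confidence interval, siblings are adequate controls for weight.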